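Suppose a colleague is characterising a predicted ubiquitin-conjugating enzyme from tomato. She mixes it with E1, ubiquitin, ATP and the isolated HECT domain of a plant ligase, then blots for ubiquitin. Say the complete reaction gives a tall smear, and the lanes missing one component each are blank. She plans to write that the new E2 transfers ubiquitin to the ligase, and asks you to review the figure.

Ask for a charging assay and a catalytic cysteine-to-alanine mutant before approving that sentence. Her no-E2 lane removes the protein's chemistry, its binding surface and any contaminants at once. A truncated HECT ligase can produce the same pattern with an E2 variant that cannot carry ubiquitin. The evidence is thin, involving a human ligase with protozoan partners, so for her plant proteins this is a risk to check.

For charging, she should incubate 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP for up to ten minutes at room temperature, without ligase or partner proteins. A shifted E2 band that disappears on reduction shows a thioester, though not onward transfer.

She should then purify the mutant separately, confirm that it is folded, and run it beside the wild type at equal concentration in the ligase assay, keeping the no-E2 lane.

Approve the claim if the wild type charges and gives product while the mutant gives none. If both smear, hold the claim and have her try fresh preparations or full-length ligase first.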